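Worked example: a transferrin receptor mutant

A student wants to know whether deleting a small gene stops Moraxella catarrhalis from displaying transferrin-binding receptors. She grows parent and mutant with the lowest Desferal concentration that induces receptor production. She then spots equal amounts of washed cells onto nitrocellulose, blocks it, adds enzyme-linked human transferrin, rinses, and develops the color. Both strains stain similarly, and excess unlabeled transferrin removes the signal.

Mild chelation causes trouble when the readout is growth, because cells can feed at a transferrin spot without its receptor, probably on released iron. Such assays need a Desferal level at which a receptor-null strain fails.

Here the signal comes from labeled protein retained by cells. Iron entering through another transporter cannot produce that color, so no further titration is needed. The student should compare replicate spots in the ordinary way, subtracting the signal left with unlabeled competitor, and conclude that the mutant still displays transferrin-binding receptors.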